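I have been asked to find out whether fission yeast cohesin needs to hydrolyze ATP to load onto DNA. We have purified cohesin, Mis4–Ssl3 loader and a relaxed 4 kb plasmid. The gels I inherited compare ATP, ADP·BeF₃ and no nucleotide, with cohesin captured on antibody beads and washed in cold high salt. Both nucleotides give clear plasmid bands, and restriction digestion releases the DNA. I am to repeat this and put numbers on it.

What could hold a plasmid in the analog tube? Nucleotide-bound cohesin and its loader form a gripping intermediate, with DNA enclosed between the loader and Smc3 but not yet inside the main ring. Salt breaks the grip, yet in the cold the enclosure stays shut. Circles stay and cut DNA slides out, so neither the washes nor the digest established loading. The whole analog band could be intermediate.

What I need most is a long, warm incubation in high salt, which clears that state while loaded cohesin holds on. I will treat all three conditions identically.

1. I will stop the reactions in cold buffer with 750 mM NaCl and capture at 4°C, leaving nucleotide and analog out from then on.
2. I will wash cold, once at 750 mM and three times at 500 mM NaCl, for a few minutes each.
3. I will halve the beads in 500 mM NaCl buffer, putting one half at 32°C for 60 minutes and the other on ice.
4. I will save the supernatants, wash again in cold high salt, rinse at about 100 mM NaCl and elute.

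Completed loading is 2 × DNA in the warmed half ÷ total input, judged against the no-nucleotide tube. The iced half gives total salt-resistant entrapment, which I will report separately. Their difference only estimates the intermediate, since warming may also cost some loaded complexes.

I expect the ATP signal mostly to persist and the analog signal to approach background. I must also confirm that cohesin stays on the beads, that released plasmid is intact, and that linearization frees the DNA that survived warming.

The hour is a working condition with limited evidence behind it. These preparations are new to me, so I will run a time course and pick a point where the analog signal has flattened and the ATP signal remains.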